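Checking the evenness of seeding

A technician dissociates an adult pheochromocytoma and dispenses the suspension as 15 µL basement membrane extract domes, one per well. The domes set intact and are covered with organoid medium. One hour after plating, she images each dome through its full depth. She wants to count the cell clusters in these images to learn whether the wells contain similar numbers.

Counting within the domes is appropriate here. These cultures require a whole-well search once cells have had time to migrate, because organoids can appear outside the matrix from about two weeks, and a misleading dense cluster can form inside later. These images, however, were taken one hour after plating, when the seeded material is still held in the gel. She should apply a single size threshold, count each cluster once across the focal planes, and compare the totals between wells, recording them as plated aggregates.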